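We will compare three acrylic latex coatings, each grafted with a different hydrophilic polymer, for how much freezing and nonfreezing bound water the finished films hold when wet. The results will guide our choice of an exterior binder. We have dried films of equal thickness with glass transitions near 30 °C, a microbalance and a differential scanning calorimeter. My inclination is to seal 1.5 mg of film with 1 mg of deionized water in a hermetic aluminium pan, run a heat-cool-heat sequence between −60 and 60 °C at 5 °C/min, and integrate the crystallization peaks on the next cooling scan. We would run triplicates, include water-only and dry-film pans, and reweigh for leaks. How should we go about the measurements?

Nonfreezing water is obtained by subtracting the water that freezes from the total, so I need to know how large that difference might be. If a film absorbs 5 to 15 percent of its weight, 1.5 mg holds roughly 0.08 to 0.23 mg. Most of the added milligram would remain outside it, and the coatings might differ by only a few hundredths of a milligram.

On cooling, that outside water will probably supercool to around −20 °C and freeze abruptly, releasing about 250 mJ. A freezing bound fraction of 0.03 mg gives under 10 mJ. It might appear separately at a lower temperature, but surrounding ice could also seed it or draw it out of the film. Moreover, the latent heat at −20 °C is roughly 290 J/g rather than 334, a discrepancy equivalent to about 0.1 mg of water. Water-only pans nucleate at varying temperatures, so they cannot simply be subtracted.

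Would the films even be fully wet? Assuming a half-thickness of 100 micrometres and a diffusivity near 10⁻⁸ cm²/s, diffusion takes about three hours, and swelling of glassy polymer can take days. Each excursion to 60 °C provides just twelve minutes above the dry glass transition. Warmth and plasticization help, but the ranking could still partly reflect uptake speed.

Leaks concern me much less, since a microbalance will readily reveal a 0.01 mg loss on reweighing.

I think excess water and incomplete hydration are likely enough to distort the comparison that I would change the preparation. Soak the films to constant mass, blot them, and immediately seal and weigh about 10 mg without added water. That leaves the choice of scan, since the comparison needs two kinds of freezable water told apart. Melting avoids erratic nucleation, but helps only if their melting ranges are distinct, and nothing given about the films establishes that. The answer comes from a small amount of experimental data on acrylic latexes. The two populations tend to melt as one peak, while on cooling free water freezes near −20 °C and bound water around −40 to −50 °C. Viewing both directions for the first soaked specimen would show whether these coatings behave likewise.

My plan is therefore to immerse pieces of known dry mass for about a week, following their weight, then run the proposed thermal sequence and controls. Convert each peak on the final cooling scan using the latent heat appropriate to its temperature, and subtract both amounts from total water to find the nonfreezing portion. If the colder peak is absent, soak longer before reporting zero. I expect a sound comparison, although any film still gaining water should be described by its soak time.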